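Whatever else emits or absorbs at your wavelengths becomes part of your measurement. In calcium imaging through a mouse's skull, running can brighten and then dim the image without any calcium change. Blood absorbs the light, and the brightening possibly reflects narrowing vessels.

In jumping insects, the elastic protein resilin glows blue under a confocal microscope, but so does the surrounding cuticle. Counting everything blue tends to overestimate resilin. Both readings give one substance credit for another's optical behaviour.

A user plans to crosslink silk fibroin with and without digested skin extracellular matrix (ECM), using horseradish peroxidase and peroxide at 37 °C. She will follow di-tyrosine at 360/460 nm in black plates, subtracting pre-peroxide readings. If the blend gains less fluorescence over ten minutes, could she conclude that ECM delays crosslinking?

Her ECM shares the channel, as cuticle does, and may vary during the event, as blood does, though by another mechanism. Meniscus ECM loses fluorescence for roughly ten minutes with these reagents, and loses more with more peroxide. If skin behaves similarly, normal crosslinking would look delayed, and neither her baseline nor a no-peroxide control would show why.

We advise adding ECM-only wells at the same concentration with both reagents, read at least every five minutes. If they dip, she should zero them at the lowest point and report the drop separately. From then on, she can compare the blend with silk's gain plus ECM's, which need not add exactly. Crosslinking during the dip remains unresolved.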